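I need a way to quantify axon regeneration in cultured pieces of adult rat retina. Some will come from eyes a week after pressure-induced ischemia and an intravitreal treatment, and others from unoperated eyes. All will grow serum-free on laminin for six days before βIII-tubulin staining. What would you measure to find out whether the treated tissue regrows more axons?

The standard readout is total tubulin-positive area, but here it includes glia. Your operated eyes will yield more of them, with dozens per explant expressing tubulin instead of a handful, so regeneration could be overstated by an undetermined margin.

Label GFAP and nuclei alongside tubulin. Have someone unaware of the groups count tubulin-positive, GFAP-negative fibers extending past 200 µm from the tissue edge, around its full perimeter. Axons often hug glial processes, so that person should follow single fibers instead of subtracting the GFAP image. Tally the glia separately, and compare groups by axon number.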